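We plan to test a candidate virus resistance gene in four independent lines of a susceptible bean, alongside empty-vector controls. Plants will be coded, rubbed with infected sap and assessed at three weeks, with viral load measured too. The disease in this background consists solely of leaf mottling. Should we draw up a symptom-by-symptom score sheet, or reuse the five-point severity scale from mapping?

Observer bias is the usual worry, but coding the plants deals with that. Reusing an overall scale does resemble a risky practice, in which an unresponsive component hides a responsive one. A single gene can suppress yellowing and cut virus tenfold, for instance, while persistent curling keeps the overall grade high.

That requires at least two symptoms, however, and your disease has one. Your severity grade already measures mottling alone, so a longer sheet would add only empty columns. Reuse the mapping scale, compare each line with the empty-vector controls, and read the grades alongside viral load as planned. Reproducibly lower grades and less virus in independent lines will support resistance.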